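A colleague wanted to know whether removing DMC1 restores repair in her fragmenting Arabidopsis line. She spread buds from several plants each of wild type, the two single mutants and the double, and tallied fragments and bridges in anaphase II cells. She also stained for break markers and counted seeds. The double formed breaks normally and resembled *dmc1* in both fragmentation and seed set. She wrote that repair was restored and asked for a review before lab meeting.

Her conclusion is supported. A claim like this becomes doubtful when it rests on whole-looking univalents in the first division, where sister cohesion may keep broken pieces in place. She scored anaphase II, so the sisters had already come apart and loose pieces had their chance to show. The staining rules out a simple absence of breaks, and the seed counts agree with the spreads. She should plot the fraction of fragmented cells per plant for all four genotypes and present the result as written. No additional stage needs scoring.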